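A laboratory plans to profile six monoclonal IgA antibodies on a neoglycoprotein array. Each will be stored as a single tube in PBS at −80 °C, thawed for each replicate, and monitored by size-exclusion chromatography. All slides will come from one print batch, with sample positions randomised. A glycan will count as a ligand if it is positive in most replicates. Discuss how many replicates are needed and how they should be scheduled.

Model answer. Variation between slides is the customary concern, but one print batch and randomised positions largely deal with it.

More important is that all replicates share a stock that is stressed anew at every use. Repetition averages out random error, but it reproduces any change in the sample itself. Such changes can include gained binding, probably caused by aggregation or partial unfolding.

For IgG, freezing without a stabilizer can produce selective-looking false glycan signals that grow with each cycle, even while size-exclusion traces appear normal. This isn't established for IgA, but it should be suspected. If it occurs, adding replicates adds thaws, and makes a false ligand more likely to win the majority vote.

The number of replicates therefore matters less than giving them all the same gentle history. Each antibody should first be profiled unfrozen. The remainder should receive 0.2 M trehalose or 1% bovine serum albumin before being frozen quickly in single-use aliquots. Three runs, each from a new aliquot, are a reasonable start.

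A pilot should also compare fresh, stabilized and repeatedly frozen unprotected portions of an IgA against a known protein. Any spots that rise with stress are artifact-prone, and the stabilized portion should match the fresh one if protection carries over to IgA. Those spots should then be used to judge sample quality in every replicate.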